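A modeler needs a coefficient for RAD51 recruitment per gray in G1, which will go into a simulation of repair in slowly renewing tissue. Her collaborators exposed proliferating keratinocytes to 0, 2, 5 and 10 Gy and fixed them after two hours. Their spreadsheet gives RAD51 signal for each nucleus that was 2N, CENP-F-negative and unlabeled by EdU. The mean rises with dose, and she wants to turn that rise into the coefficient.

The scored nuclei can include cells irradiated in G1 and daughters of cells irradiated in G2/M. If daughters make up a fraction f, then

mean signal = (1 − f) × G1 signal + f × daughter signal.

The simulation needs only the G1 signal, but neither stain reveals f. Preventing division makes f approach zero.

Before fitting, request parallel vehicle and nocodazole cultures at every dose, starting with 50 ng/mL from one hour before irradiation until fixation. Exclude mitotic and 4N cells, subtract matching shams, and fit the nocodazole values. Provided S/G2 cells still form foci, a flat line supports a coefficient near zero.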